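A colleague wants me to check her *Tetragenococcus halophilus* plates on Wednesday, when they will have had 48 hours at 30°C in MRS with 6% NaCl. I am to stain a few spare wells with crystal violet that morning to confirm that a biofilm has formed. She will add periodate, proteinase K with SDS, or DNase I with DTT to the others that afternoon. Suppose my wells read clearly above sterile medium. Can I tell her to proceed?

Yes, I can take that reading at face value. I would hesitate over dark wells after a day in periodate or in proteinase K with SDS, because both raise staining in these biofilms, and the rise alone doesn't demonstrate extra material. Her treated wells will need controls with each reagent's full buffer, and DNase I is the one to use for a weaker signal. But my wells are stained before any of those reagents go in, so their colour reports attached material in the ordinary way.

I'll draw off the medium from the spare wells and from uninoculated wells, and rinse gently to remove unattached cells. Then I'll stain both sets by our routine method, wash out free dye and dissolve what is bound, taking care to keep everything out of her remaining cultures. I'll transfer the dissolved dye to a clean plate, measure absorbance and subtract the sterile-medium average.

If the spare wells show an attached purple layer and read consistently above the blanks, I'll tell her that the biofilm has formed and she can start.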